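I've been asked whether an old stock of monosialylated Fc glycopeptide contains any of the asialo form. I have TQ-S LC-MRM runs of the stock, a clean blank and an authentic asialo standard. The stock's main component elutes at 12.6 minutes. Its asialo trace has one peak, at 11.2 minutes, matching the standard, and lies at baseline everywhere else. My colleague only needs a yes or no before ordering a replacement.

Fragments made in the ion source keep their parent's retention time, because the separation is over before they form. If the instrument were creating this asialo signal, I would find it directly beneath the sialylated peak. In that case I would measure the fragment's share of the combined area and work on desolvation temperature, gas flow and capillary voltage together, since an unresponsive cone ramp would not clear the source.

My asialo peak comes out 1.4 minutes ahead of the parent, however, and its trace is at baseline at 12.6 minutes. These molecules traveled down the column as a separate species, so the source cannot have made them from the main component. There is no reason to retune for this question.

I'll read the chromatogram in the normal way. The peak has the expected transition, it matches the authentic standard's retention time, and the clean blank argues against carryover. I'll save the overlaid traces and tell my colleague that the stock does contain the asialo form, so she can order a fresh vial.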